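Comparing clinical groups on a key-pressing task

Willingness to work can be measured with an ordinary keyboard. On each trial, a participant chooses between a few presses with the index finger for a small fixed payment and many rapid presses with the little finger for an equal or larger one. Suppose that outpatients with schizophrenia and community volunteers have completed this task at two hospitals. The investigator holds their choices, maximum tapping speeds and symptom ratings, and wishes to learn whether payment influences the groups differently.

A group average can blend people who weigh each offer with inflexible responders, who take the hard option whatever it pays. If the latter form a share p and the remainder choose hard at rate f, then

mean hard-choice rate = p + (1 − p)f.

The share p can be around three times larger in patients. As an arithmetic illustration, set p to 0.3 for patients and 0.1 for volunteers. With f = 0.2 in both groups at low pay, the means are 0.44 and 0.28, so patients seem more industrious. At high pay, the same imbalance can conceal a deficit among flexible patients. A mixed model is no guarantee against this, since bell-shaped random effects may fit a cluster at the ceiling badly.

Specify the following in advance, including which fit is primary.

1. Graph individual choice proportions by payment, marking always-hard and always-easy responders separately.
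2. Tabulate each kind by group and apply Fisher's exact test.
3. Run the same mixed logistic regression on the full and the flexible samples, using group, payment, their interaction, age, sex, hospital, and participant intercepts and slopes.
4. Present both sets of group contrasts, with confidence intervals, at every payment and for the highest minus the lowest.
5. Compare marked and unmarked participants on symptoms and tapping speed, adjusting for diagnosis.
6. Estimate symptom associations in each sample.

The counts and paired fits matter most. Removing people for their choices mechanically lowers the mean more where more always-hard responders are lost. When the fits disagree, therefore, give two findings: the frequency of inflexibility and the behaviour of flexible responders.

Inflexibility has no established cause and should not be read as strong motivation. Evidence for the imbalance is inconsistent across laboratories, so measure it in your own sample. Where it is uncommon and evenly spread, it has little effect.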